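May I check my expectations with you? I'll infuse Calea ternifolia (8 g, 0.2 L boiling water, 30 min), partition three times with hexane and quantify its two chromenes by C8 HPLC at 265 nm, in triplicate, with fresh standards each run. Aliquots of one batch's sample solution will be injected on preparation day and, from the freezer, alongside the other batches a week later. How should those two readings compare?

Absorbance at 265 nm tracks the concentration of each intact chromene, and fresh standards correct for changes in detector response between runs. Since both aliquots come from the same sample solution, variation in infusion and hexane recovery drops out. That leaves whatever happens during storage.

Could the chromenes degrade in a week? Their ring double bond can react with prolonged light exposure, oxidants or strong acid. But these are compounds that you recover after half an hour in near-boiling water, and the partition leaves most water-soluble acids and other plant material behind. A dark freezer is far gentler than that, so I wouldn't expect appreciable loss. Solvent evaporation should also be negligible in a tightly capped vial. Just let it reach room temperature and mix it before opening, as usual.

So the two readings should agree for both chromenes within ordinary between-run precision, roughly a few percent, with the same peak pattern. That agreement would support comparing the stored batches together in the later run.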